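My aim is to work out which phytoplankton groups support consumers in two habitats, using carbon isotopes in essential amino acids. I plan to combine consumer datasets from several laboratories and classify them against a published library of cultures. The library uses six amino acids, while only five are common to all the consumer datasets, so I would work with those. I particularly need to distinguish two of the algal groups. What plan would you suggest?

First find out whether your two groups still separate on those particular five. In one culture library, all the groups remain distinct without lysine, but diatoms and prasinophytes overlap without isoleucine, which perhaps captures a difference absent from the other amino acids. You would receive labels in both cases, so getting an answer is no evidence that the panel works.

Take the library's raw δ13C values and fit two linear discriminant models, one on the full panel and one on your shared panel. Before each fit, subtract from each sample its own mean across the amino acids in that fit. Cross-validate, then compare how often your two groups are mistaken for each other. Let this pair decide, however good the overall accuracy looks.

If they stay apart, centre the consumers over the shared five and classify them. If they overlap, ask the laboratories for the sixth amino acid and centre everything over six. If they cannot supply it, compare the five centred amino acids individually between habitats and leave those sources unassigned.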